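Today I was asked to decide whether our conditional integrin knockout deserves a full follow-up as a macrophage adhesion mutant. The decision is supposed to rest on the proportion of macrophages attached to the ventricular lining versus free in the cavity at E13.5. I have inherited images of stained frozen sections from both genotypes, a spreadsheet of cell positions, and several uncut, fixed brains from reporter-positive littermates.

Ordinarily I would score the existing images, but a cell that looks free on a slide may have been attached in life. Cryosection processing dislodges these unsupported cells. If mutant cells come off more easily, I could mistake handling damage for detachment in the embryo.

I will base the decision on the uncut brains. They go into agarose with the ventricles closed, then onto the vibratome for 500 µm slices. What I must get right is dripping a second layer of agarose over each slice straight away, so the exposed cells stay put. I will set it under a temporary coverslip and stain through it for CD206 and ZO-1.

From evenly stained confocal planes away from the cuts, I need attached cells per area and a separate tally of free cells. The attached fraction is attached ÷ (attached + free).

The method is only lightly validated, and altered adhesion could defeat it. I will compare reporter positions before and after staining in both genotypes before recommending anything.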